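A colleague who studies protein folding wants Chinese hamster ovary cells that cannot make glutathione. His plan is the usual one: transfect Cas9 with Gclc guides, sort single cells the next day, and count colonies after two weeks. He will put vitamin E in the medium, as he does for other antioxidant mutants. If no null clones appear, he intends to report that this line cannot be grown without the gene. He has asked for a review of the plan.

Most people would reach for vitamin E first, reasoning that glutathione loss disables GPX4 and causes ferroptosis. That protection cannot be assumed. In cultured human pancreatic cancer lines, most unsupplemented GCLC knockouts die within three to four days by a partly caspase-dependent route, and neither vitamin E nor N-acetylcysteine rescues them. Fresh reduced glutathione plus β-mercaptoethanol largely prevents that death. Results differ between labs, and the death route in hamster cells should be treated as open. Empty wells could therefore reflect his choice of medium.

I recommend these changes.

1. Try the pancreatic cell recipe first: DMEM with 7.5% FBS, 3 mM reduced glutathione freshly dissolved in water, and 100 µM β-mercaptoethanol, at 37 °C and 5% CO2. Retain any nutrients his line requires, such as proline.
2. Sort single transfected cells at 24 hours, dividing them between this medium and his vitamin E medium.
3. Keep slow-growing colonies, and establish which are null by immunoblotting and sequencing.
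4. Move washed knockout cells into no supplement, glutathione plus β-mercaptoethanol, or 10 µM vitamin E. Measure propidium iodide staining after 72–96 hours. Run a ferroptosis control, such as an xCT knockout, to show that the vitamin E is active.
5. If vitamin E rescues the hamster knockouts, confirm lipid peroxidation with BODIPY C11 and include ferroptosis protection. If neither treatment works, screen further media.
6. Judge each candidate medium by plating 1,000–3,000 cells per 60 mm dish and staining with 5% Giemsa on days 10 and 17. Short assays mislead here: in the pancreatic lines, glutathione alone supports four days of growth yet yields almost no colonies.

He should add the glutathione plus β-mercaptoethanol plates to his first sort, then carry out the folding work in whichever medium supports colonies of verified null cells.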